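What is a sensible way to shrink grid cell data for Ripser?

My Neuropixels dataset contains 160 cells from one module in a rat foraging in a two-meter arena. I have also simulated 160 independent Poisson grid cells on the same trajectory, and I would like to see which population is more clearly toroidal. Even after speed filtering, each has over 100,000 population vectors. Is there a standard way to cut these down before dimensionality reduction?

Most people would draw the same number of random rows from each matrix, which quietly favors the simulation. Your recording will probably show its torus in the highest-activity rows and lose much of it in random ones. Expect the opposite from Poisson cells. Their busiest moments are accidents of spiking, whereas real ones likely coincide with oscillation peaks that carry reliable patterns. Higher simulated rates will not remove the difference.

Instead, cross two selection rules with three datasets. The rules are 15,000 random rows and the top 15,000 by mean activity. The datasets are your recording, your existing simulation, and a control in which every rate is multiplied by the same rectified cosine sum with mean one. Use your spike spectra's peaks, usually about 4 and 8 Hz. That control should react to selection as the real cells do.

Give each subset six principal components, density-based thinning to 1,200 points, and homology through H2. The gap's size is uncertain, so repeat the simulations and draws about 20 times. Present every combination, and say so if the ranking flips.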